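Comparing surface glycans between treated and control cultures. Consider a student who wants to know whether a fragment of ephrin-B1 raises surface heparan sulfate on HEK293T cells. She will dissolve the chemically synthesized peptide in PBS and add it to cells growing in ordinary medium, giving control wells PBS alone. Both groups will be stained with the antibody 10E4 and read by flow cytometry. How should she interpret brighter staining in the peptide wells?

Fluorescence in this assay arises when antibody binds accessible heparan sulfate on intact cells. A ratio of treated to control signal thus describes a rise above normal whenever the control represents normal cells.

That condition fails when plasmids are delivered with polyethylenimine (PEI). The polymer lowers staining in cultured human cells, so an expressed protein can surpass its matched control just by opposing the loss. Here, however, a synthetic peptide is pipetted into the medium. Neither group encounters PEI, so it can neither draw proteoglycans inside nor conceal their chains, and the buffer wells are a sound baseline.

The ordinary procedure applies. The student suspends the cells in PBS with 1% BSA, applies 10E4 at 10 μg/mL for 30 minutes at 4 °C, and detects it with FITC anti-mouse IgM, with the usual secondary-only tube. She collects at least 20,000 viable cells per sample and reports a reproducible excess over buffer as a peptide-induced increase in surface heparan sulfate staining.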